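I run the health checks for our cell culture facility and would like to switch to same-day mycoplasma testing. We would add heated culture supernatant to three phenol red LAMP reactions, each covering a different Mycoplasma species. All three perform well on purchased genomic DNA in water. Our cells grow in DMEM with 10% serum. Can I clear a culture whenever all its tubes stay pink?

First prove each assay in spent medium. Medium adds buffer, and a weaker primer set may generate product while its tube stays pink, even if the others turn yellow. Standards in water won't reveal this.

Spike mycoplasma-free supernatant with replicate tenfold dilutions of each species' inactivated standard, then heat as usual. Compare colour against qPCR, and check the LAMP tubes by gel in another room. Pink tubes containing ladders are readout failures. Wherever colour is less sensitive or still untested, require a negative qPCR before clearing the culture.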